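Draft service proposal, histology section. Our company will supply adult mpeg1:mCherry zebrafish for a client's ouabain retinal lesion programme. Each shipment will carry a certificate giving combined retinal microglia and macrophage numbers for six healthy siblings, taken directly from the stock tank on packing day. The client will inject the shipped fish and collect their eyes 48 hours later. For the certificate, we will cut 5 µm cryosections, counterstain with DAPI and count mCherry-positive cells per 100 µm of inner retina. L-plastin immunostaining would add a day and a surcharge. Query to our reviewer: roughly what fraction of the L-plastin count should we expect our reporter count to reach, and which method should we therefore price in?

The proposal relies on mCherry marking essentially the same cells that L-plastin would, and the strongest objection is that the two markers have different scopes. L-plastin labels leukocytes generally, while mpeg1 principally reports the macrophage lineage. In a retina 48 hours after ouabain, recruited cells and changing reporter expression could pull those counts well apart.

That objection does not reach the tissue being certified. These are healthy siblings taken straight from the stock tank, with no injection or shipping behind them. Their inner retinal leukocytes should be overwhelmingly resident microglia, which express both markers, with very few neutrophils or lymphocytes. Adult mpeg1 reporters also label some B cells, but that matters in organs such as skin and gut far more than in uninjured neural retina. Because the certificate combines microglia and macrophages, the reporter's inability to separate them costs nothing.

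A second route to undercounting is weak signal. Transgenes can be silenced in adults, but nothing stated suggests a variegating stock, and long-lived microglia have ample time to accumulate a stable fluorescent protein. Native mCherry ordinarily survives routine formaldehyde fixation and cryosectioning. The strong autofluorescence of photoreceptors and the pigment of the adjacent epithelium lie outside the region being scored.

Thin sections do cut ramified cells into fragments, so a 5 µm section will contain processes without their cell bodies. The DAPI counterstain already allows counts to be tied to nuclei, and an antibody count would face the same geometry. Antibody might reveal an occasional dim cell, but that gain is likely to be smaller than the sampling variation among six fish. It would not make a healthy baseline any more informative about the client's lesioned eyes.

I would expect the reporter count to reach roughly 90 to 100% of the L-plastin count in these healthy retinas. I am fairly confident of near agreement, although the range is an estimate. Price in the direct mCherry count with DAPI as drafted, without the extra day or surcharge.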